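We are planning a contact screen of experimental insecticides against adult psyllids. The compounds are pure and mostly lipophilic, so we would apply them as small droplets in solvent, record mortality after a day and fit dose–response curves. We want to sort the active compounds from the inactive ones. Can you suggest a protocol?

Make 0.01% Tween-80 your default in every dose and control. Solvent alone can make a working compound look inactive, even at much higher doses. For VU041 on adult Asian citrus psyllids, the surfactant improves topical potency more than tenfold.

Prepare 1% Tween-80 by volume in absolute ethanol and dilute it a hundredfold in ethanol. Because lipophilicity alone may not tell you which compounds benefit, begin each new compound or species with a moderate and a high dose, with and without Tween-80. Use one cohort and a control for each vehicle. Keep the surfactant where it increases kill, omit it where both versions work equally well, and lower or replace it if it kills controls.

Then run five doses spaced threefold apart, placing 200 nL on each chilled adult's abdomen, with ten adults per dose in each of three cohorts. Correct the 24-hour treated proportion dead, T, for the control proportion, C, as (T − C)/(1 − C).

Another carrier or injection is worth trying for compounds that still fail. Report each potency with its vehicle, and put nothing on the inactive list from solvent-only data.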